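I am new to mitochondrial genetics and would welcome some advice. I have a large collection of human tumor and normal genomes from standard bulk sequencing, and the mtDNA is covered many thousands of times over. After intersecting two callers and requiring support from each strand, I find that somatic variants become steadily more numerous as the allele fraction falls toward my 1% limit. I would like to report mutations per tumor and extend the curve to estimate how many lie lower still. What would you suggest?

Please hold off on extending the curve, because errors can produce that same rise. More reads measure a systematic error more precisely without making it go away. Both callers see the same faulty reads, both strands can be affected, and the normal may fall just short of the limit by chance. Your total could already be several times too high. Use 5% unless the pattern of base changes supports going lower, which you can test as follows.

Begin with your most believable variants. These have agreement between callers, a tumor fraction over 5%, a normal fraction under 1%, and at least two reads from either strand. Leave out bases 513–525 and 3105–3109.

Next, chart their substitutions by strand and three-base context. Genuine changes are largely C>T on the heavy strand and T>C on the light. Chart the control region by itself, as the asymmetry flips there.

Now comes the decisive part. Repeat the chart for 1–2%, 2–3% and 3–5%, without pooling them. If the asymmetry weakens and transversions climb as you descend, errors are entering. Look especially at T>G, which a routine C>A oxidation check ignores.

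To size the problem, call the T>G proportion p in a slice and r in your believable set. The false share is at least about (p − r)/(1 − r), if true mutations look alike at every fraction. For instance, p = 0.43 and r = 0.05 would imply about 40% or more.

Finally, relax the cutoff only if all the slices gained look like the believable set, and compare your burden and repeated sites with independent collections. Publish that count, and call the abnormal remainder unresolved.

Support for 5% is limited and the artifact's cause is unknown, so your pipeline may prove sound at 1%. Real mutations do exist below 5%, and to study them you should confirm a sample with separately prepared, error-corrected libraries.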